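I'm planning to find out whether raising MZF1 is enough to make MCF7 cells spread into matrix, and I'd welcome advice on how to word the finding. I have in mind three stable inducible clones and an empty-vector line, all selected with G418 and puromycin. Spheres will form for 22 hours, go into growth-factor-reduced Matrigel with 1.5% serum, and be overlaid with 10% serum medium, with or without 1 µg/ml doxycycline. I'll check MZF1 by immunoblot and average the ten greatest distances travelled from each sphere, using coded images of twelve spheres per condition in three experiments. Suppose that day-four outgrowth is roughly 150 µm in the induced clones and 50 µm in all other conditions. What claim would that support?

If this experiment misled you despite clean controls, the likeliest place would be the step from distance to invasion. Neither the immunoblot nor the empty-vector line tells you whether cells moved outwards or were pushed there by growth. Averaging the ten greatest distances also favours spheres that release more cells, since a larger sample has longer extremes.

Growth would have to do a lot to explain your numbers, though. As a rough illustration, a sphere starting at a 150 µm radius would reach 200 µm in controls and 300 µm after induction, requiring more than three times the control volume. That means nearly two extra doublings in four days, in cells already growing with serum. MCF7 cells normally stay cohesive in Matrigel, so a modest increase in proliferation should mainly give a slightly larger, smooth ball. Your existing images can confirm the distinction: look for strands or single cells beyond the compact core, and report core size alongside distance.

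I also considered a peculiarity of the selected clones or an effect of doxycycline, which can affect mitochondria and metalloproteinases. Your design handles both well. Each clone is its own uninduced control, three clones agree, and doxycycline leaves the empty-vector line unchanged. Provided that line carries the same transactivator, little room remains for either explanation.

The result would therefore support the sufficiency claim you have in mind. I would write: "Inducing MZF1 was sufficient to increase invasive outgrowth of MCF7 spheroids into Matrigel, with leading-edge distance rising about threefold, from roughly 50 to 150 µm at day four, in three independent clones." Give the serum conditions and degree of overexpression alongside it. Whether endogenous MZF1 is required for invasion, or promotes metastasis, would be a separate question.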